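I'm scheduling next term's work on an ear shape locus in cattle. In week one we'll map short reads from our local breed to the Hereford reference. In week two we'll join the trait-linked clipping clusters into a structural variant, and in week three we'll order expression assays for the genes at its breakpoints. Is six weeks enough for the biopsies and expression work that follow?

The weak point is week two, where the place a read lands becomes the place it came from. A search through an incomplete catalogue can return a near match for an item that was never listed, and repeating the search only repeats the error.

Your breed may have sequence that the Hereford assembly lacks. Its reads could collect beside an unrelated gene, making the variant look too large and costing you six weeks on the wrong target.

Even a crisp cluster that tracks ear shape may mark only a short matching repeat at an unbroken site. Make the order wait on two further jobs. First, sequence long-range PCR products across every candidate site with long reads, using opposite homozygotes. Second, add the recovered allele to the reference and remap the cohort. Any surviving cluster suggests an assembly error or another variant. Book the biopsies once all the clusters are accounted for.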